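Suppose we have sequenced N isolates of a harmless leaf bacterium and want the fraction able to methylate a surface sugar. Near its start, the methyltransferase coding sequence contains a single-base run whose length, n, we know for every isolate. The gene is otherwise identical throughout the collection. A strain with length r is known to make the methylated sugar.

These lengths arise through replication slippage, which changes the run by d = n − r bases. Zero change preserves the proven protein, giving A predicted active isolates. Changes not divisible by three shift the frame, predicting inactivity. The remaining U isolates gain or lose |d|/3 amino acids. Even one extra residue can disable an enzyme, though how often is unknown, so anywhere from none to all of these work. The predicted active fraction therefore spans A/N to (A + U)/N. Leave each such length unresolved until several independent carriers are assayed for methylation.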